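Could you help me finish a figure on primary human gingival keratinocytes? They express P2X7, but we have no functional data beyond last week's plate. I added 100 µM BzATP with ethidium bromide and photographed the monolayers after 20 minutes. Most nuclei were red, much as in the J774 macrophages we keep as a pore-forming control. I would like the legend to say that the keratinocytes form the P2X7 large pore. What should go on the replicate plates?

The most useful addition is TO-PRO-3. Ethidium is small enough to enter cells with restricted permeability, so your keratinocytes could match the macrophages while excluding this larger dye.

For each cell type, assign parallel wells to the two dyes, and treat them with vehicle, BzATP, or BzATP plus a selective P2X7 antagonist. Record every few seconds for at least 20 minutes at 37°C with controlled pH, since a final photograph hides delayed entry. Call a cell positive above that dye's vehicle mean plus three standard deviations, omitting shedding cells. Compare both the percentage positive and the time to first uptake.

Your legend is supported if both dyes enter and the antagonist suppresses them. If the keratinocytes admit only ethidium while the macrophages admit both, write "ethidium permeability without detectable large-pore formation under these conditions", and try longer or stronger stimulation to look for slow entry. If the macrophages also exclude TO-PRO-3, fix the assay first.

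Finally, confirm receptor activation with a calcium response that needs extracellular calcium and is reduced by the antagonist.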